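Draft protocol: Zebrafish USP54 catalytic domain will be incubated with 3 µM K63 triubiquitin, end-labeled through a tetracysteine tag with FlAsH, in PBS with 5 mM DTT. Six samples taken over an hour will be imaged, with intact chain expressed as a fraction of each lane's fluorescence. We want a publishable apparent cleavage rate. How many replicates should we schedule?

Comments: Uneven loading would normally argue for extra repeats, but your within-lane fractions cancel it. What every repeat will share is a reporter mixed with working enzyme. If a reporter alters turnover, replication just narrows the error bars around the wrong value. FlAsH impairs the USP54 characterized so far, possibly through thiol binding. That makes it a suspect for the fish protein, which you could wrongly describe as sluggish. Settle this before booking replicates:

1. Find a measurable starting rate with unlabeled chains, trying 300 nM enzyme first.
2. Prepare chains with TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin, and remove excess dye.
3. Compare unlabeled, TAMRA and FlAsH chains by Coomassie under identical conditions. A harmless label should leave the time course unchanged.
4. If either lags, test dye-free tagged chains, and unlabeled chains plus free dye, without raising the enzyme.
5. Provided the TAMRA chains keep pace, optimize with them and schedule three independent runs initially.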